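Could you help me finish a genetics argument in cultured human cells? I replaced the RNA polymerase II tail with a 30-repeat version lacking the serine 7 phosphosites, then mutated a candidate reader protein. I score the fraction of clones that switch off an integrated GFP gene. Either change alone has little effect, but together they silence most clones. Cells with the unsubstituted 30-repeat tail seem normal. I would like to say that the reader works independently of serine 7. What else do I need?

You need the double mutant with the native 52 repeats before making that claim. Your cells carry three changes, and the lost repeats could turn a shared-pathway interaction into strong synergy. That can happen even if your control is normal and the site mutant alone looks identical at both lengths.

Synthesize a full-length tail lacking every serine 7 site and install it at the endogenous locus. Score all eight combinations of length, site and reader in independent lines. The unsubstituted short tail with mutant reader will show whether truncation alone drives the interaction.

At each length, call the single-mutant frequencies a and b. With negligible background, independence predicts a + b − ab and epistasis about max(a, b). Report uncertainty, since these are close when silencing is rare.

Let the 52-repeat result decide. Epistasis supports one pathway, while persistent synergy makes separate contributions more plausible without proving them. Also test truncation in a sensitized background and check a second phenotype, including tag-only controls with each tail if the reader is tagged. Evidence for this reversal is confined to one yeast protein pair, so your interpretation may yet hold.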